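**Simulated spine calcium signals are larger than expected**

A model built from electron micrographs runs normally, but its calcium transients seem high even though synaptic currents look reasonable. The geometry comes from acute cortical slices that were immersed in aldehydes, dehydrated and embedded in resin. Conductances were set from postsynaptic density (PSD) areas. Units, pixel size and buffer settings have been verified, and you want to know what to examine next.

**Possible cause.** The heads may have shrunk during processing while the PSDs did not. A correct influx then enters little more than half the proper volume, making the concentration change about 1.8 times too great.

**What to avoid.** Do not expand the whole reconstruction, because that adds roughly 50% to PSD areas and their conductances. A factor taken from overall slice shrinkage may suit neither structure.

**Remedy.** Calibrate each structure in its own right.

1. Prepare paired samples from the same animals. Put one through your chemical procedure. High-pressure freeze the other within minutes of dissection and freeze-substitute it. Use the same layer, resin and section orientation.
2. Pick about 300 head profiles at random from each condition. Look for a PSD facing a vesicle-filled bouton, with no mitochondria in the head.
3. Trace each head's cross-sectional area and follow the curve of its PSD to obtain length.
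4. Multiply the fixed areas by trial values of k, keeping the one with the smallest χ² against the frozen distribution. If shrinkage is equal in all directions, the linear factor is S = √k. Test PSD lengths separately.
5. Multiply head length and diameter by S, cross-sectional and membrane areas by S², and volume by S³. If you cannot calibrate yet, use 1.22, 1.49 and 1.81 for similarly prepared slices, and leave PSDs untouched. Never apply these factors to necks.

**Verification.** Overlay the adjusted and frozen distributions. A systematic mismatch anywhere means one factor is insufficient. Compare animals, then rerun the simulation with both geometries.

**Cautions.** The default values are thinly supported and other laboratories' findings are mixed, so confirm them in your material. They describe the full processing of young mouse layer 2/3 somatosensory slices immersed in ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde. Perfusion-fixed adult tissue may need no head correction, and even frozen slices can be swollen from cutting.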